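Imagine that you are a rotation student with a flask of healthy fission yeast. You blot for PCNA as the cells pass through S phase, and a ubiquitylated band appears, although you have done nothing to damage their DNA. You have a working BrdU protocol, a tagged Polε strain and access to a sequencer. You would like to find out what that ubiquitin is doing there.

Most people would mutate the acceptor lysine and compare pcn1-K164R with wild type. Expect slower replication and less Polε on DNA. But delete the ubiquitin ligase Rad18, and bulk replication is almost normal. Delete either Rad18 or the SUMO ligase Pli1, and bound Polε does not detectably fall. So K164R is probably just a poorer clamp, for reasons we don't know.

Begin instead with five strains: wild type, K164R, rad18Δ, their double mutant and pli1Δ. Measure when S phase starts separately from how fast it proceeds. Ubiquitylation gets the credit only when rad18Δ and K164R share a phenotype and the double is no worse. Slightly late entry passes that test. Slow bulk synthesis fails it.

Now make rad18Δ your main mutant, and collect a synchronous BrdU time course alongside wild type. Divide each dot-blot signal by the signal after replication ends, and call that G. Sequence the BrdU immunoprecipitates, normalise for depth and divide by unreplicated input in bins of about 300 base pairs. Multiply by G, then divide by each bin's fully replicated value. Fit every bin against G with a cumulative normal curve, and compare the strains at one quarter, one half and three quarters complete. Early origins should match, while late stretches between origins fall behind.

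Next, check origin usage in hydroxyurea. Look for less PCNA on chromatin late in S phase, and for more single-stranded gaps by S1 digestion. Whenever you measure ubiquitylation, use denaturing extracts, because native ones lose it.

Perhaps ubiquitin holds PCNA in place while Polδ finishes Okazaki fragments. That is still a model, as reduced Polδ binding is evident by imaging only under hydroxyurea. Nor do single deletions rule out other modifications. Labs have had mixed results, so run these controls yourselves, especially in budding yeast, where SUMO predominates.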